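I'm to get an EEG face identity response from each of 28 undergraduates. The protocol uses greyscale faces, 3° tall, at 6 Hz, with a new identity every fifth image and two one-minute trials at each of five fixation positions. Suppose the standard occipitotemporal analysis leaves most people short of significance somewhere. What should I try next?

I notice that we're asking for a subtle distinction from a small image, seen for an instant. Under those conditions the detail separating one item from another may be hard to extract, even though each image registers. A response left near threshold then passes or fails with the noise.

Here the subtle distinction is identity, so patchy results could have me swapping electrodes or excluding perfectly capable students. A healthy 6 Hz peak wouldn't clear the stimuli, since that survives even with tiny faces.

At 3°, with two minutes per condition, only about one adult in seven is significant at all five positions. So I'd enlarge the faces first, to at least 6.7°, where detection levels off. I'd keep the five positions and the criterion of z > 1.64, and expect roughly two thirds of people to pass throughout. If the repeat session allows just one position, I'll put the cross just below the nasion.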